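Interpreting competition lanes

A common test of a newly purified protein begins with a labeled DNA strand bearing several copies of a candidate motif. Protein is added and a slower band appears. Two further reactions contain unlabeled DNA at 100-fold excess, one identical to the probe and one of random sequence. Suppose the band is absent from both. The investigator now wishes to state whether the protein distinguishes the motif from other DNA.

Such a protein may still be strongly selective. Quantity compensates for affinity, so a competitor that binds tenfold more weakly can remove about 90% of the signal. Moreover, the preferred target may be the complementary strand, which was never offered.

Before concluding anything about preference, measure affinities for both individual strands, the duplex and scrambled controls of equal length and composition. Vary motif copies within a constant length to locate the binding plateau. In surface plasmon resonance, use roughly 60 response units of each biotinylated DNA, a blank, and doubling protein concentrations from 50 to 800 nM, adjusted to span each dissociation constant (Kd). Allow three minutes for binding and ten for release. Fit equilibrium responses to R = Rmax × P/(Kd + P), where P is protein concentration, and compare apparent Kd values as ratios. Very weak binding yields only a lower bound. Include tag-only and, where possible, binding-site mutant controls.

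How often competition conceals strong selectivity is unknown. Similar affinities across the panel would justify calling binding nonspecific among those sequences.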